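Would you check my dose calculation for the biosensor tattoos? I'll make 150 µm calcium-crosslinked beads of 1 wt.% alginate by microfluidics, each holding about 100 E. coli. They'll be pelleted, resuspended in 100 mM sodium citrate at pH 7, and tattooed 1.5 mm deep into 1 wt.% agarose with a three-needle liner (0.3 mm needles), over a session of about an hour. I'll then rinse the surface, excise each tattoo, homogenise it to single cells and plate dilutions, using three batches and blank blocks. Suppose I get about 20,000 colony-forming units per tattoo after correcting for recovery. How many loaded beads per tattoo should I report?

Let's follow one bacterium. It starts with about 99 neighbours in a gel held together only by calcium ions. We pellet its bead and add 100 mM citrate at pH 7, which is a standard way to dissolve calcium alginate. Citrate is in large excess over the bound calcium and crosses a 150 µm bead in seconds, so the gel should be gone within minutes. For nearly all of our hour-long session, that bacterium is floating freely in dilute alginate solution.

Next it meets the needles. We might worry that they would rupture soft beads, and that deserves checking with intact ones, but here there will be essentially none left to break. Free cells should tolerate the ride, and an hour in neutral citrate without nutrients should cause little growth or death.

Finally, we homogenise and plate. Our bacterium makes one colony whether it arrived inside a bead or alone, so neither the count nor the recovery correction reveals what happened. Dividing 20,000 by 100 gives 200, but that is only the number of beads' worth of cells.

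We should therefore report about 20,000 colony-forming units per tattoo, delivered as free bacteria, with essentially no intact loaded beads expected. To deliver beads, we should replace the citrate with something like HEPES-buffered saline containing a few millimolar calcium chloride, avoiding phosphate and EDTA. We can then check beads under the microscope before and after the session, count labelled beads directly in the tattoo, and save citrate for releasing cells before plating.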